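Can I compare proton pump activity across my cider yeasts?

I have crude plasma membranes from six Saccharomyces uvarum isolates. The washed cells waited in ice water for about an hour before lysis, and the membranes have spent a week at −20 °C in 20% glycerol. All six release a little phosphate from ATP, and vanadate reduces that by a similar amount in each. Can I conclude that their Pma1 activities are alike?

Best answer: Vanadate-sensitive activity can consist entirely of oligomycin-sensitive background from other ATPases. Starvation in water costs roughly 80% of Pma1 activity and frozen storage about half, despite glycerol, so yours may be undetectable.

Prepare membranes from unstarved cells and assay them that day with no inhibitor, 400 µM vanadate or 40 µM oligomycin. From those rates, calculate Pma1 = (total − rate with vanadate) − (total − rate with oligomycin), provided the background transporters are oligomycin-sensitive. These losses are uncertain in your species, so compare fresh and thawed portions of one preparation.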